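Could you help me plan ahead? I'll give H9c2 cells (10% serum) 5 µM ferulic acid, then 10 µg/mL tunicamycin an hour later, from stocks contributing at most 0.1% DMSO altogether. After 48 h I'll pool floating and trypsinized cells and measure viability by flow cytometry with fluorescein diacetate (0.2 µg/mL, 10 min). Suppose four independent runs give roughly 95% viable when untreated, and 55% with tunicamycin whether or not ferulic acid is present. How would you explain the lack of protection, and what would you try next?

Let's put the amounts side by side. Tunicamycin at 10 µg/mL is roughly 12 µM, a heavy dose that should largely block new N-glycosylation for the whole 48 h. Against that we have one 5 µM dose of ferulic acid. It is small beside the cells' millimolar glutathione, so any protection would probably come through signalling rather than bulk scavenging. Still, 55% viability leaves plenty of room to see a rescue.

Could DMSO be causing death that ferulic acid cannot prevent? We have at most 0.1%, about 14 mM, whereas appreciable toxicity usually needs something nearer 1%. It would have to explain much of a 40-point loss, which is implausible. A matched vehicle well will cover it.

Could less ferulic acid be available than we think? Ten percent serum supplies roughly 30 to 40 µM albumin, which will bind some, and more may be oxidised or metabolised over two days. That could lower exposure a few-fold, enough to matter for a marginal dose, but we have no reason to assume it disappears. This limits how far we generalise the result without invalidating it.

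Could the stain hide a benefit? Fluorescein diacetate, here about 0.5 µM, reports esterase activity and membrane integrity, so it can miss early injury. But we collect the floaters and resolve substantial killing, so a worthwhile survival gain should show.

We should read this as a real lack of protection by 5 µM ferulic acid against this strong, sustained stress, most likely because the dose does too little to offset it. Next we would cross roughly 5, 25 and 100 µM ferulic acid with 1, 2.5 and 10 µg/mL tunicamycin at 24 and 48 h, keeping DMSO matched and including ferulic acid alone. A longer pretreatment arm and CHOP and GRP78 measurements would show whether timing matters and whether the stress response shifts. If all that stays flat, we would move on.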